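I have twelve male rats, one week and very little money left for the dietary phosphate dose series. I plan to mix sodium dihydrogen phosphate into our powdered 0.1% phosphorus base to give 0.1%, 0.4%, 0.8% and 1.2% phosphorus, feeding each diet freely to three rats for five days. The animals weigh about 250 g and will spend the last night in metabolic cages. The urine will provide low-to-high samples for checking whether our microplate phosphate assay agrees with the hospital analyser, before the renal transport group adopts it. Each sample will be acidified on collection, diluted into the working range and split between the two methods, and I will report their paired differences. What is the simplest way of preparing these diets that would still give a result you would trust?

How carefully you need to make these diets depends on what your result rests on. You are comparing two measurements of the same urine, so the diets only have to spread the concentrations widely.

Uneven mixing or reduced appetite at 1.2% would spoil a dose-response study, but here either would only move a sample along the range. The salt also adds sodium and acid and lowers the calcium-to-phosphorus ratio. Those would confound conclusions about renal transport, but you are drawing none, so balancing them buys you nothing. Even powder spilled into the urine reaches both methods alike.

Five days is long enough, because phosphate excretion adapts within a day or two. Precipitation could make the two portions differ, but you are acidifying before splitting. Three rats per diet is also acceptable, since the comparison uses twelve pairs, although that will reveal a substantial bias better than it will define limits of agreement.

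The bottom of the range is less secure. Rats on 0.1% phosphorus conserve it so well that their urine may fall below either method's quantification limit. Finer diet preparation would not change that, and the other groups should give ample signal.

For quantities, anhydrous sodium dihydrogen phosphate is 31/120, or 25.8%, phosphorus. Allowing for the base it replaces, a 500 g batch needs 500 × 0.3/25.7, about 6 g, for the 0.4% diet; 500 × 0.7/25.7, about 14 g, for 0.8%; and 500 × 1.1/25.7, about 21 g, for 1.2%. For the dihydrate, multiply by 156/120, or 1.3. Three rats eating 25 g daily need 3 × 25 × 5 = 375 g, leaving some for spillage.

I would simply mix them by hand. Crush the salt, blend it into a little base, add the rest in stages to 500 g and shake well in a closed tub, using plain base for the lowest group. I am confident this will give you a wide enough spread for a trustworthy comparison. Just try the lowest group's urine with minimal dilution, so that you don't dilute it out of range.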